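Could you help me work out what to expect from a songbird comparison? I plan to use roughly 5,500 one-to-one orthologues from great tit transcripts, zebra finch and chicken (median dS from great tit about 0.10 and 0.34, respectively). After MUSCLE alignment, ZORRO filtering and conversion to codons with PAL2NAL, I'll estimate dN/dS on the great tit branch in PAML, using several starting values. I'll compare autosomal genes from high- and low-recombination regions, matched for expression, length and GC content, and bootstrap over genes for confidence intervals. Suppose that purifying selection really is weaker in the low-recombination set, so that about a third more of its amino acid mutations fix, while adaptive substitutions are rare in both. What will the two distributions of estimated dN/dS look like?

The amount of change per gene sets the shape. The great tit branch should carry roughly half the distance to zebra finch, so dS is about 0.05, and chicken is not too saturated to place the changes. A 1 kb alignment then holds roughly 12 synonymous substitutions and, at dN/dS of 0.10, about four amino acid changes. A third more adds only one or two, less than the counting noise within a gene.

Alignment errors could mimic such changes. To rival your effect, though, they would have to add about one false replacement per gene, preferentially in one set. Proteins this similar align easily, and you filter and match for length and GC. Surviving errors should mainly produce a few high outliers, which barely move a median.

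Expect two broad, right-skewed, heavily overlapping distributions, with the low-recombination set shifted upward by about a third, for illustration from a median of 0.09 to 0.12. Both will have a pile at zero, somewhat smaller in the low-recombination set, and a few values above one, mostly from tiny synonymous counts. With several hundred genes or more per set, your bootstrap should resolve the shift in medians or pooled ratios.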